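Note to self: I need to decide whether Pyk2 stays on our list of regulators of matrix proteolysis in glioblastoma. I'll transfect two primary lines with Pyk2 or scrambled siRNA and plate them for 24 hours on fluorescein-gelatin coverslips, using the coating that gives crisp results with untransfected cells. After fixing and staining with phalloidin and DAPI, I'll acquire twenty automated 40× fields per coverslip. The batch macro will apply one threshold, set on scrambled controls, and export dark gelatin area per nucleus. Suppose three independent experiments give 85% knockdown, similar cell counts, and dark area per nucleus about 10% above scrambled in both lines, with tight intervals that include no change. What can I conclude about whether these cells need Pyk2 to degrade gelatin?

The siRNA appears to have done its job, assuming the 85% refers to protein during the assay. Residual Pyk2 could suffice, which limits any claim to this degree of depletion, but it is no reason to discard the experiment. Similar cell counts make a distorted denominator unlikely, and automated fields remove most selection bias. With tight intervals in two lines, a large fall in dark area is unlikely to be hiding in noise.

That leaves the question of how the gelatin becomes dark. It starts as a thin fluorescent film, and proteases can cut it into fragments that diffuse away. Cells can also grip it, tear it and drag it into heaps, leaving bare glass without digesting anything. Fixation preserves both kinds of hole, and the macro scores both as pixels below threshold. Once you export only area, the shapes that distinguish them are gone.

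Random scratches or uneven illumination should affect both groups similarly, and crisp results with untransfected cells argue against a generally bad coating. Those results do not show how the film withstands cells with altered adhesion, however. Pyk2 helps regulate adhesion turnover and contractility, so its loss could plausibly reduce digestion while increasing pulling. The total dark area might then hardly move. That is only a risk, but it comes from the very protein you removed, so the scrambled control cannot cancel it.

The images you already have should be informative. Digestion tends to leave puncta or patches beneath cells, often near actin-rich spots, with no buildup of fluorescence around them. Tearing tends to leave larger gaps near cell edges, bordered by bright folds or clumps of displaced gelatin.

For now, conclude that knockdown does not reduce gelatin clearing, and keep Pyk2 on the list until you have made one check: a blinded look at the raw gelatin and actin images from both groups. If both show the same digestion pattern without bright ridges, drop it as a major requirement in these lines. I am confident about the area result, but only moderately confident that it reflects preserved proteolysis.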